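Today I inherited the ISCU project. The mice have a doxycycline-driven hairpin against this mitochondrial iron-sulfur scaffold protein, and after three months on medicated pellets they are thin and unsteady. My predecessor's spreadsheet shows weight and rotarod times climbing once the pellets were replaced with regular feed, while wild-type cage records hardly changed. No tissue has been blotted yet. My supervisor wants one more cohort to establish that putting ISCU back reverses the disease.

My first thought was to repeat the feed switch with more mice and test genotype × withdrawal. But the switch does two things. It lets ISCU return, and it takes away a drug that inhibits mitochondrial ribosomes. A mouse short of iron-sulfur clusters might struggle with a dose that a wild type shrugs off. My controls would stay flat and my interaction would be significant even if ISCU never came back. More mice would not fix that.

So the central comparison has to happen with everyone still on the pellets. I need an ISCU cDNA with silent changes that defeat the hairpin, in an AAV that gets to the affected cells. I will try several doses beforehand and pick one that brings target tissues close to normal without flooding the heart.

When the new cohort becomes unsteady, I will stratify by rotarod time and randomly allocate ISCU vector or empty vector, without touching the doxycycline dose. The feed switch stays as a comparison arm. I also need cages for never-induced transgenics, for mice without knockdown on the drug, and for healthy mice injected to check vector safety.

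I will book about twelve weeks of weighing and rotarod sessions. I must breed enough animals to take nervous tissue, heart and muscle before treatment, early in recovery and at the finish. Besides blotting ISCU, I will assay succinate dehydrogenase and count neurons.

If the vector group improves on the drug, I have evidence for rescue. If only the switched mice improve, especially while ISCU is still low, doxycycline probably contributes. Still, a small protein gain might suffice, and a vector can fail through poor delivery, toxic excess or neurons already gone, so I will look at each.

I should tell my supervisor that this worry rests on little data and that labs have had mixed results. Feeding doxycycline to mice depleted of ISCU by another method would test it directly.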